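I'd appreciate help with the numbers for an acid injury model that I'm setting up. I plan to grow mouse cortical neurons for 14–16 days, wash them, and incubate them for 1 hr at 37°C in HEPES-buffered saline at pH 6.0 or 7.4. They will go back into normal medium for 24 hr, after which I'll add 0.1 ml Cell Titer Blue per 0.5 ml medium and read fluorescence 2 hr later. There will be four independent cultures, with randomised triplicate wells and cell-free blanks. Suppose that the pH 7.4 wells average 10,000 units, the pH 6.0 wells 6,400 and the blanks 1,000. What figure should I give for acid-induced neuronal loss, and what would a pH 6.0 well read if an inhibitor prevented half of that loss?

I first ask what this assay relies on. Resazurin reduction works best in fairly uniform cell populations, where each living cell contributes a similar signal. Could acid simply leave neurons alive but metabolically sluggish? To explain the whole drop, every cell would need to be about 40% less active a full day after returning to normal medium. That seems unlikely, since acute pH effects should have reversed, and an hour at pH 6.0 is a plausible lethal insult. Both groups are also read at the same pH.

I also wonder about glia, which reduce the dye and generally tolerate this insult better. If they supplied a tenth of the control signal and all survived, neuronal loss would be about 44%. That is a modest shift, so I would worry only if the cultures were visibly rich in glia.

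Subtracting the blank gives me 9,000 units for controls and 5,400 after acid, or 60% viability. I would report 40% acid-induced neuronal loss, as estimated by Cell Titer Blue. Preventing half of it restores 1,800 units, so the well should read about 8,200 raw units, or 80% viability, provided the inhibitor leaves the pH 7.4 reading unchanged.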